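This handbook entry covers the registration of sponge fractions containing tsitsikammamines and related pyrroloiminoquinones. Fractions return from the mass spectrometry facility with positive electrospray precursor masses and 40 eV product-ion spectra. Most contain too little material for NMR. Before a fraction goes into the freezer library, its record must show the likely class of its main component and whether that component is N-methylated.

1. Never register N-methylation from •CH₃ or CH₄ loss alone. Methyl-free pyrroloiminoquinones can give exactly these losses, apparently through rearrangement of the ring system.

2. Check mass bias against known compounds, because an offset can hide real matches.

3. Determine the class, because markers differ between classes. A fragment near m/z 211.04 suggests a tsitsikammamine.

4. Look for 14.0157 Da above the unmethylated parent in both precursor and core fragments, since a real substituent adds mass to both. In tsitsikammamines, the ion near 145.03 moves to about 159.05.

5. Consider O-methyl, S-methyl and side-chain carbon, which can mimic this shift, and allow 77.9105 Da for each retained bromine.

6. Register "putative N-methyl" or "putatively unmethylated" according to concordant formula and fragments, or a reference spectrum. Otherwise register "unassigned", because missing markers prove nothing. Putative 16,17-dehydro tsitsikammamines lack these ions, and discorhabdins have no established N-methyl marker.

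7. Confirm that methylated and methyl-free standards receive the right labels, because the evidence behind these markers is limited to one instrument and energy.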